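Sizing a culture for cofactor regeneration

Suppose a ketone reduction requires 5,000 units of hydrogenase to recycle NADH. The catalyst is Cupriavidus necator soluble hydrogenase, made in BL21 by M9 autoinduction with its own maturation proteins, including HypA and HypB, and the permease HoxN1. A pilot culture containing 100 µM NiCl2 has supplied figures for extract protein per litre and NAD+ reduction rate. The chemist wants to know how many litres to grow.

The volume in litres is 5,000 divided by the product of specific activity (U/mg) and extract protein yield (mg/L). Using the pilot figures directly may overestimate it, because 25–100 µM nickel can depress both activity and growth in this permease strain.

For this enzyme and medium, 1 µM generally suffices, even in strains lacking HoxN1. Heavier supplementation cannot imitate the permease, although it gives some rescue when HypA and HypB are absent. Low doses are not universally best, however. For reasons still unknown, the IPTG-induced regulatory hydrogenase can benefit from up to 100 µM even when a permease is present.

Before calculating, repeat the pilot in triplicate at 0, 0.3, 1, 5, 25, 100 and 500 µM. Measure growth, protein yield and specific activity, and select the least nickel that delivers peak activity. Findings vary among laboratories, which makes this local check necessary.

Size the batch from that condition. Good extracts from permease strains reach roughly 4–7 U/mg, so the reaction should need about a gram of extract protein.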